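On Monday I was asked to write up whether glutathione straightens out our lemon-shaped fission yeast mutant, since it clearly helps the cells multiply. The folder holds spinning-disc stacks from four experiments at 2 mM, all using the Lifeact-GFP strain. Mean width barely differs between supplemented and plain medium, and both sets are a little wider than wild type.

Every stack records cells that grew with Lifeact acting on their actin. That may have partly repaired their shape, leaving glutathione little to correct. Evidence is limited to one mutant, so I'll check ours before writing "no effect". I'll measure calcofluor-stained mutant and wild type, tagged and untagged, in both media. For each replicate, I'll subtract tagged narrowing (untreated minus treated width) from untagged narrowing, then calculate a confidence interval. If tagging changes baseline or response, untagged cells decide. Deleting a glutathione-degrading enzyme, with untreated controls, could also reveal rescue and implicate the intact molecule.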